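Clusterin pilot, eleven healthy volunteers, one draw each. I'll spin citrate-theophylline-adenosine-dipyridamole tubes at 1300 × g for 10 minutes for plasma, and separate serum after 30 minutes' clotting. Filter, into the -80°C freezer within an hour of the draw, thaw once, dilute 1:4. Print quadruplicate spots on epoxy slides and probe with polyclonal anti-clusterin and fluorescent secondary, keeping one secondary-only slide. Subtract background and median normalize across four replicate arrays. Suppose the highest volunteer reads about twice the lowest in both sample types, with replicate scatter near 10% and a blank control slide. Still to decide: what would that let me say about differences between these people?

I first ask whether noise could make this spread. With 10% scatter, eleven identical samples would typically span roughly 1.4-fold, and less after averaging replicates. Twofold is comfortably beyond that, and the blank slide argues against the secondary detecting the volunteers' own immunoglobulin.

Could handling do it? Degradation or release from blood cells would have to halve or double an abundant, fairly stable protein. Freezing within an hour and thawing once leaves little opportunity. The spin may leave some platelets, but their clusterin is small beside the circulating pool, and the inhibitor tubes limit its release. If the same people are high in both serum and plasma, I'm further reassured.

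I also consider the scale. At 1:4, total protein will exceed the slide's binding capacity, so fluorescence probably reflects clusterin's share of the bound protein. Total protein varies too little among healthy people to plausibly explain twofold, but I haven't shown that signal is proportional to concentration. Median normalization is fine provided that I apply one factor to each whole array.

I could say that these eleven volunteers differed in relative clusterin immunoreactivity at the time of sampling, over about a twofold range that exceeds technical scatter and most likely reflects real differences in circulating clusterin. I'd show the serum and plasma agreement person by person and avoid ranking close neighbours. Claiming exactly twice the concentration would need calibration in a matched matrix or an ELISA, and one draw each cannot establish stable personal levels or a reference range.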